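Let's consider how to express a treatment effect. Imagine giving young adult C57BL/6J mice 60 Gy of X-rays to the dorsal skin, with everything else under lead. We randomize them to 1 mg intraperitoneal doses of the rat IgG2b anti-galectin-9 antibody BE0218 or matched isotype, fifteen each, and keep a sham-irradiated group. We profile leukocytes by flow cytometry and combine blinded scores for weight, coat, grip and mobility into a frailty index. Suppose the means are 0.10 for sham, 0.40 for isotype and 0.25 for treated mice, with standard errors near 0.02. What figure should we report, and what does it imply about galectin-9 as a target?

We should report that treatment lowered the frailty index by 0.15 (95% confidence interval roughly 0.09 to 0.21), which is about half of the radiation-induced excess. This supports galectin-9 as a promising target in this model.

Radiation raised the index by 0.30 above sham, and treated mice showed only 0.15 of that rise. Dividing by 0.40 would give 37.5%, but would count baseline frailty that radiation never caused. The difference is about five times its standard error of 0.028, so chance is an unlikely explanation.

Since rat IgG2b can deplete cells it coats, we might wonder whether we are killing galectin-9-rich lymphocytes or endothelium. That generally requires dense surface binding, whereas much galectin-9 is intracellular or secreted. Our flow cytometry would reveal substantial leukocyte loss, and vascular damage should worsen frailty, so we have little reason to discount the benefit. With randomization, blinding and a matched isotype, we can conclude that targeting galectin-9 prevented roughly half of the added frailty at this dose.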